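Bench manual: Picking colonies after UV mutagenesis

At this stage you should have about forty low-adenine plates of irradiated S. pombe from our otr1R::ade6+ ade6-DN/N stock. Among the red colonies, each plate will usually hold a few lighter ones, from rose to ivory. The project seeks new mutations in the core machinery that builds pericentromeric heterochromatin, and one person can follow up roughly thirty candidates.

The usual instinct is to pick the whitest colonies, but here that discards the mutants you want. Although clr4∆ is close to white in ade6-m210 strains, it is unmistakably pink in ours.

1. Grow the parent and an ade6-DN/N clr4∆ strain under your screening conditions. Reports from other groups are mixed, so you need to see the target shade yourself.

2. Pick the pinks that resemble clr4∆. This choice matters most. Ivory colonies may retain more heterochromatin, being chaperone or transcription mutants, or cells that have silenced the pigment gene ade5.

3. Restreak with both controls, and demote isolates that are very slow or temperature-sensitive on rich medium, as chaperone mutants are. Do not rank by growth without adenine, where those mutants outgrow clr4∆.

4. Measure tlh or cenH RNA, because RNAi mutants are also pink. A strong rise points to general heterochromatin loss.

5. Finish with H3K9me2 ChIP against act1, since color only enriches. General mutants lose the mark at dg and tlh. RNAi mutants keep it at tlh and retain roughly a third to a half at dg.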